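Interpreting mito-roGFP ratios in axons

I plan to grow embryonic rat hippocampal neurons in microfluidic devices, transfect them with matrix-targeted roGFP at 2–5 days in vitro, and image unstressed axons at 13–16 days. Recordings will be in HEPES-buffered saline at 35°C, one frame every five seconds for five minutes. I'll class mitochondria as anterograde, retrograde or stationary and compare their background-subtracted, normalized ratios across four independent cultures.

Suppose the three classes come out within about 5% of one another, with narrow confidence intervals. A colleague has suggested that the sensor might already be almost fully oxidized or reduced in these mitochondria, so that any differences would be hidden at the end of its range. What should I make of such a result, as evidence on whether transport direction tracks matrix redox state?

A roGFP molecule in these axons has spent days equilibrating with matrix glutathione. Transfer to warm saline changes its surroundings modestly, and one exposure every five seconds is a light load at ordinary intensities. Holding it fully oxidized would take substantial sustained stress, which is unlikely in axons still transporting mitochondria normally.

The reduced limit deserves more thought, because the matrix is strongly reducing. However, its alkaline pH also shifts the sensor's midpoint to more negative potentials, and matrix roGFP in resting neurons is typically partly oxidized, with room to move either way. To conceal a substantial difference, all three classes would have to lie well below that responsive range. Even a mostly reduced sensor would reveal a class that was appreciably more oxidized.

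The sensor also responds over minutes, so a brief change during a reversal could be smoothed away. Sustained differences between classes would still register.

The result is therefore reasonable evidence that transport direction does not track matrix glutathione redox state to any substantial degree in unstressed axons. Saturation is an unlikely explanation. Ending some recordings with dithiothreitol followed by an oxidant would confirm the available range and convert the 5% bound into a limit on sensor oxidation.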